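**Handout: choosing a baseline**

Antibody staining is used to measure how much of a protein fragment cells display on carrier molecules called MHC. Dividing by total carrier seems sensible. However, rapidly degrading the source protein can raise that total too, probably because carriers are short of fragments, so the increase is understated.

A yeast repair assay errs the other way. Colonies from broken DNA are divided by colonies from an unbroken circle. Cells short of the helicase Pif1 can yield few or no control colonies, probably owing to telomere repeats in the circle, which flatters their repair score or, at zero, leaves it undefined. In both assays, the supposed constant responds to the experiment.

**Exercise**

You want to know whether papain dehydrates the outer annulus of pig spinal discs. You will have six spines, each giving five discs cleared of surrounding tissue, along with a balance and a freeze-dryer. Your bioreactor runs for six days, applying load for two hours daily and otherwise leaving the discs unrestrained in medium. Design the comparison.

**Solution**

The obvious baseline, a vehicle-injected disc, would itself be exposed to conditions that can alter the measured quantity. Any such alteration appears, reversed, as a treatment effect. The vehicle disc thus matches the carrier total and the circle. Should it gain water, papain would seem to remove water. Unlike the circle, it can't simply be replaced, because it still controls for injection and culture.

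Add a third group. Bovine control outer annulus can swell in culture, so that papain-treated tissue looks dehydrated while remaining near fresh values. The evidence is inconsistent across laboratories, so test the possibility in pigs.

Randomize each spine's discs to day 0, vehicle and papain. Standardize washing, sample day 0 at dissection, and harvest the others at the same point in the loading cycle. Weigh about 50 mg of outer annulus, dry to constant mass, and calculate water (%) = 100 × (wet − dry)/wet. Estimate all three pairwise differences, accounting for animal. Dehydration requires papain values below day 0.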